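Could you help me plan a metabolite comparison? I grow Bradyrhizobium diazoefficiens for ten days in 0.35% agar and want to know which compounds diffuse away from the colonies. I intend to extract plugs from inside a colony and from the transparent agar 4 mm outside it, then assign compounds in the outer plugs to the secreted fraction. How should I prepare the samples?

Count viable cells in matching outer plugs before calling anything secreted. Expect around 10⁷ CFU/ml there, and 10⁸ between colonies, although these guides rest on one strain. Extrapolating steeply from the visible rim can underestimate the outer population 100-fold, and extracting those cells would release intracellular compounds. Disperse 100 µl of agar in 900 µl of diluent, plate total dilutions of 10⁻² to 10⁻⁶, and calculate CFU/ml as colonies/(millilitres plated × total dilution). Then gently remove cells before extraction, or sample farther out where counts are undetectable. Take background samples from uninoculated plates.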